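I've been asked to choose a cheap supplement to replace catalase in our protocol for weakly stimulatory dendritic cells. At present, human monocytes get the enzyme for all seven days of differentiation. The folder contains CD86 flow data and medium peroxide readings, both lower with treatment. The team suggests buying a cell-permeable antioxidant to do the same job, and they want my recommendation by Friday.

I first need to know which change I'm replacing. A week of external scavenging can raise intracellular oxidants, apparently because cells produce more, so a permeable antioxidant might undo our phenotype. Medium readings cannot settle this. I'll measure supernatant peroxide and background-subtracted CellROX together, in cultures with and without catalase, each given vehicle or a nontoxic, signal-lowering dose of MitoQ. If catalase brightens cells and MitoQ restores CD86, I'll advise against the swap. If MitoQ mimics catalase, it remains a candidate. Friday's recommendation will be to run this before buying.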